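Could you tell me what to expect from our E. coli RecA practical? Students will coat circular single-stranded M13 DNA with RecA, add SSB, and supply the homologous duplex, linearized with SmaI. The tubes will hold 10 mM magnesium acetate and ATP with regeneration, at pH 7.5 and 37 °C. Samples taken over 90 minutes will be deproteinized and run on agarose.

SmaI leaves blunt ends, so your duplex is paired along its whole length. That can matter when a strand has to invade a short target fixed to a surface, probably because starting is difficult. In force-free tethered particle assays, blunt targets of a few hundred base pairs give RecA almost no exchange at pH 7.5, and single-stranded tails are added to get useful yields.

Your molecules, though, are kilobases long and free in solution. This is the textbook bulk reaction, in which blunt duplexes do react, so the poor yield on slides is no forecast for your tubes. Keep the digest and buffer as they are. Expect slowly migrating joint molecules early on, followed by a growing nicked-circle band as the linear duplex is used up.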